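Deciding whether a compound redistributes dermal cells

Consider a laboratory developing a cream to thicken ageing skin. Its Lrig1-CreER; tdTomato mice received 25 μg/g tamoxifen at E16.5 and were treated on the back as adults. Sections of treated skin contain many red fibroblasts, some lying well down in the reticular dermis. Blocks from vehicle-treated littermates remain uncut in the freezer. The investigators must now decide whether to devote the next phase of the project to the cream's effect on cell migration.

The customary reading is that Lrig1 marks upper fibroblasts, so the cream must have sent any deep red cells downwards. Its flaw is that efficiently induced skin contains such cells without treatment. Whether they arise from weakly expressing cells or from later mixing is unknown.

Begin by establishing recombination efficiency in a pilot litter, as it cannot be read from the dose. Sparse labelling falls mainly in arrector pili and dermal papilla. Efficient labelling covers these and the papillary dermis, is abundant in the dermal sheath, and extends into the reticular layer. Even the largely negative adipocyte layer holds occasional labelled Sca1+ cells. Switching to repeated topical induction in adults gives much the same distribution.

The decisive step is to cut the vehicle blocks. For every animal and compartment, calculate:

Labelled fraction = reporter-positive PDGFRα+ cells ÷ all PDGFRα+ cells.

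Score the sheath independently, since follicles carry it deep into the skin, and distinguish mature adipocytes from surrounding stroma. Retain animals with reticular label, and judge leakiness from uninduced mice. Only a difference from identically induced vehicle controls can be credited to the cream.

Compare skin at the same hair cycle stage, because fibroblasts currently expressing Lrig1 rise from scarce in telogen to nearly half in anagen. Characterise deep cells with Sca1. Dlk1 protein has disappeared by adulthood, while CD26 has shifted from a neonatal papillary marker to one found on most reticular fibroblasts. If the argument requires distinct lineages, add an E16.5 Dlk1-CreER trace, which should normally stay in the lower dermis in adult telogen.

The baseline pattern rests on modest evidence from adult sections, so it must be measured locally, particularly in young skin. Perturbations can alter it, as when TGF-β inhibition leads to labelled adipocytes. Migration becomes worth pursuing if the treated reticular fraction exceeds the vehicle baseline, although proliferation of resident labelled cells could also explain an increase.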